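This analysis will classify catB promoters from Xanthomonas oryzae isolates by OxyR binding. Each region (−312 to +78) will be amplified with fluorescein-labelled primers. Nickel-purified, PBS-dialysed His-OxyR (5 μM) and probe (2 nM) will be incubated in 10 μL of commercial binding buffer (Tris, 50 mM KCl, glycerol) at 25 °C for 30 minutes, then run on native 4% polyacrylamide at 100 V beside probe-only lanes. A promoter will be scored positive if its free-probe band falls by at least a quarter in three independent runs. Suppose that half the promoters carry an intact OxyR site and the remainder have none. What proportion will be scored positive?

A mobility shift reports sequence recognition only when the protein concentration is high enough to occupy a specific site but too low to occupy ordinary DNA. The usual assay achieves this with short probes, nanomolar protein and excess unlabelled competitor such as poly(dI-dC). Here the probe is about 390 bp, the protein is at 5 μM, salt is modest, and the listed buffer contains no competitor. OxyR, like other LysR-family regulators, has a general affinity for DNA, and the probe is the only DNA available.

The question is how strong that nonspecific binding must be to meet the threshold. The protein is in 2,500-fold excess and corresponds to about 1.25 μM tetramer. Removing a quarter of the free probe requires an apparent dissociation constant of only about 4 μM for the whole fragment. With roughly 350 overlapping binding positions, that corresponds to roughly 1 mM per position. Nonspecific binding by bacterial regulators at this ionic strength is generally considerably tighter. Some weak complexes will dissociate in the gel, but the resulting smear still depletes the free band, as does material retained in the well. Probe-only lanes cannot distinguish these losses from recognition, and three runs will simply reproduce them.

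OxyR's oxidation state could alter its affinity and footprint, but protein dialysed without reductant is likely to be largely oxidized and able to bind. Even a substantial inactive fraction would probably leave enough to shift both classes.

Nearly all the promoters are therefore likely to score positive, including those without a site, rather than the expected half. To classify them, OxyR should be titrated upward from low nanomolar concentrations with nonspecific competitor present, choosing conditions that shift a known target but leave a length-matched unrelated or site-mutated fragment free. Positives should show a discrete complex that is competed away by unlabelled site-containing DNA but not by its mutated counterpart.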